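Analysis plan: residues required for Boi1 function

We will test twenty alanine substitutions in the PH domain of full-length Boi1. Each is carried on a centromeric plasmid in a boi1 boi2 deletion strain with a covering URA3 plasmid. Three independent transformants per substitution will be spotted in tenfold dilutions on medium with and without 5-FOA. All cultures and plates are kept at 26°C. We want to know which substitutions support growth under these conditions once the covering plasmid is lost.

We will use conventional complementation scoring. Extra temperatures are needed when seeking heat-sensitive boi1 alleles, since some stop growing at 35°C and resume at 37°C, possibly through a heat-driven increase in PI(4,5)P2. Our cells remain at 26°C, so that response is never induced and cannot affect the comparison.

1. We will accept a plate only if wild-type BOI1 supports growth on 5-FOA and empty vector does not.
2. We will photograph all plates on the same day and record the last dilution showing growth, using the medium without 5-FOA to check loading.
3. A substitution will count as functional if it is within one dilution of wild type, impaired if it grows less, and nonfunctional if it matches empty vector. Isolated colonies will not count as complementation.
4. We will repeat any test whose transformants disagree.
5. We will immunoblot nonfunctional variants in the covered strain, using a tag on the variant, to check whether the protein accumulates.

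Each classification will be reported as applying to plasmid-borne Boi1 at 26°C.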